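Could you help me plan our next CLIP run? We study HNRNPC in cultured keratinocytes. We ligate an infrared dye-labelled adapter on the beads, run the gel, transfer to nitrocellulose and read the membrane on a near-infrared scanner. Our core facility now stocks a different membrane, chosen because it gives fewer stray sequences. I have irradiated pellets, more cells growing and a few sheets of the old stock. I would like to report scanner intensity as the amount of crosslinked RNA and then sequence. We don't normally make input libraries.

Leave some of those growing cells unirradiated, because they supply your most important control. The scanner detects dye whether or not the labelled RNA is attached to protein, and some nitrocellulose holds on to uncrosslinked RNA. Allow for something like a tenth of your signal, with a fifth or more possible. The facility's cleaner product could be the stickier one.

1. Immunoprecipitate from matched amounts of irradiated and unirradiated keratinocytes. Ligate and wash identically.
2. Divide both samples so that an adjacent pair of lanes goes onto each membrane product.
3. Scan each pair at identical settings with no saturated pixels. Draw the same box over the region you would excise in each lane, and subtract local background.
4. Divide irradiated by unirradiated intensity. One over this ratio approximates the share that does not need UV. Report it alongside your intensities.
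5. Follow up ratios under about five, which is only a rule of thumb. If the control lane dims on the other stock, suspect the membrane. If both lanes are faint, check irradiation and recovery.
6. Make size-matched inputs this time, and search them for foreign sequences. Inputs receive their adapters after transfer, so they readily pick up RNA that came with the membrane. That problem is separate from retention.
7. Before abandoning either stock, prepare replicate libraries on both. Compare peak fold-enrichment over input, recovery of significant peaks, and enrichment of repetitive and abundant RNA families. If changing the sheet makes about as much difference as repeating the experiment, retention is unlikely to be affecting your conclusions.

In eCLIP, a visible control smear generally has little effect on enrichment profiles. That reassurance may not hold without input normalization, which is another reason to add inputs. The rough proportions above also come from limited experience with biotin detection, so rely on your own scans.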